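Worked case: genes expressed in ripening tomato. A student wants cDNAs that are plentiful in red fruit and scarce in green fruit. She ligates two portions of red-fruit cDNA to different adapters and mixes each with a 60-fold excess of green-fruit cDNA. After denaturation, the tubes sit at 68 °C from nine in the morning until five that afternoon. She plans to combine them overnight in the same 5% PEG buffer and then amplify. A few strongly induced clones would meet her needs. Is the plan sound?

The plan is sound, and she should carry it out as written.

In suppression subtractive hybridization, the templates for exponential PCR arise after the two portions meet, when leftover single strands with different adapters pair. The thing to check in any schedule is therefore whether enough strands remain at that moment. A first incubation longer than roughly 18 hours can deplete them so far that, in unchanged buffer, no library amplifies. Such schedules need a more forceful second hybridization, typically with PEG raised from 5% to 15%. The exact limit is not well established and depends on the material.

Her first incubation lasts eight hours. This is the conventional short step, which ordinarily leaves enough single strands to pair without additional PEG. Enrichment will be weaker than a long schedule with added PEG could provide, but she is seeking only strongly induced genes.

She combines the portions without melting them again, incubates overnight, dilutes, fills in the ends and runs nested PCR. As with any subtraction, she then confirms that product has formed and that a known ripening transcript has risen relative to shared transcripts.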